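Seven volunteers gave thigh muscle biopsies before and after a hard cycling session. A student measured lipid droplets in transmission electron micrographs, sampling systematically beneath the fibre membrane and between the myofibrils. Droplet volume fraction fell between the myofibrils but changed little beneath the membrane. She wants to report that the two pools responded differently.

When is a regional lipid pattern suspect?

It is suspect when it rests on Oil Red O alone, which shifts signal towards the fibre edge and can make widespread depletion look peripheral.

Does that concern apply here?

No. She identified droplets directly by electron microscopy, so that dye played no part in where she found them.

How should she proceed?

She should analyse her measurements as usual, testing the region-by-time interaction with volunteers as the replicates. If it supports a difference, she can report greater depletion between the myofibrils without restaining anything.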